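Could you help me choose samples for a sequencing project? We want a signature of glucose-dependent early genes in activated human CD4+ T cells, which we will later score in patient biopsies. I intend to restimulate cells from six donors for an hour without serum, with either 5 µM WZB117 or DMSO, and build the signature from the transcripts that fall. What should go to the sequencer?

Settle what the treatment does first, or your signature may include genes that respond to reduced respiration. In short, serum-free assays of these cells, as little as 1 µM WZB117 cuts oxygen consumption, whereas shutting down glycolysis takes 100 µM. Findings vary among labs, so test your donors' cells.

Take a flux baseline in medium containing 1 mM glutamine and lacking glucose, serum and bicarbonate. Give separate wells DMSO or 1, 5, 12.5, 25, 50 or 100 µM drug, and record for 24 minutes. Add glucose to 1 g/L, followed by 2-deoxyglucose to 4.5 g/L to verify that the acidification is glycolytic. Repeat the comparison for your hour-long exposure, and check viability.

Accept a dose only if the cells stay viable, glucose-driven acidification is largely blocked, and oxygen consumption equals DMSO before glucose and is no lower afterwards. Other off-target effects remain possible even then.

If a dose passes, sequence it alongside DMSO. If none does, try glucose withdrawal and add-back samples, and do not build the signature from the drug comparison alone.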